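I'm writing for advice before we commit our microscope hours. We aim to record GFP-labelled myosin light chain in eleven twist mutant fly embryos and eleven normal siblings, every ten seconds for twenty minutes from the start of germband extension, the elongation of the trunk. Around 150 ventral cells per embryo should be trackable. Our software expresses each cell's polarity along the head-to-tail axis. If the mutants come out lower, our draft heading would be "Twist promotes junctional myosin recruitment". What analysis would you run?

Hold that heading until you have compared unprojected amplitudes. Your software's value is A·cos(2δ), where A is the strength of polarity and δ is its departure from the axis. A departure of 30° cuts the value in half without removing any myosin.

In the Drosophila germband, twist mutants score lower until about ten minutes into extension, and alignment differences exaggerate that gap. It isn't evident later. Amplitude itself shows no clear gap, though it briefly rises slightly faster in normal embryos, leaving room for a little extra recruitment. Other labs' findings are mixed, so let your own embryos decide.

1. Image both genotypes with identical labels and settings, and line up the movies at extension onset.
2. Mask everything within 2 pixels of a point where junctions meet. Unstretch elongated cells computationally so that shape doesn't distort the amplitude.
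3. For each cell, extract the period-2 Fourier component of intensity around the perimeter. Read A from its amplitude and the polarity angle from its phase. This is the crucial step, and it must come before any averaging, since cells with different orientations otherwise cancel.
4. Calculate how fast A changes by subtracting its value six frames earlier from its value six frames later, then dividing by two minutes.
5. Draw time courses of the software's value, A, the rate and absolute misalignment. Signed angles would average away. Your sample size is eleven per genotype, however many cells you track.

If the GFP turns out dim, noise will boost A and spread the angles. In that event, start by trying a chance baseline made by shuffling intensities among each cell's junctions.

Should the gap diminish without projection while misalignment differs, write a heading about alignment and show confidence intervals for amplitude. Should amplitude or its rate differ, even alongside an alignment effect, measure myosin density on dorsoventral (back-to-belly) junctions. Use the recruitment heading only if that measurement supports it.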